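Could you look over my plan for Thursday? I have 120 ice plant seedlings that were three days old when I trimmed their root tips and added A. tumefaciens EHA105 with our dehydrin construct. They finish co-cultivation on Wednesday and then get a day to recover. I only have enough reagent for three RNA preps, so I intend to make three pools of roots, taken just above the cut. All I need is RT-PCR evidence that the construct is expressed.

Spend all three preps on cotyledons. Trimming the root tip improves the transformation rate, but the cut does not mark where the transgene becomes active. In ice plants this young, EHA105 expression appears chiefly in cotyledons, while roots stay negative by GUS staining, so your planned pools could make a good construct look dead. On Thursday, snip off the cotyledons, blot them and freeze them at once, discarding the rest. The pattern has not been widely tested, so verify it when you can by staining whole seedlings given intron-containing GUS.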